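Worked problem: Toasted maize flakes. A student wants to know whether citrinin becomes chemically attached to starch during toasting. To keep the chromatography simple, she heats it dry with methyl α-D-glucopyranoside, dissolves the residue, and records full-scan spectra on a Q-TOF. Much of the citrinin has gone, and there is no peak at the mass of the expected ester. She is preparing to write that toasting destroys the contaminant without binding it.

Results like hers arise because methyl glucoside can promote citrinin breakdown while yielding at most traces of recognizable conjugates. Why it does so is unknown. Starch can form conjugates nonetheless, so neither her missing peak nor her missing citrinin answers the question.

She should repeat the work with the polymer. Combine 100 mg soluble starch, 100 µL water and 200 µL citrinin solution (1 mg/mL), dry overnight, and heat open for an hour at 140 °C. Release small fragments with 100 µL heat-stable α-amylase in 2 mL water for half an hour at 95 °C. Precipitate an aliquot with four volumes of acetonitrile, centrifuge, and dilute to 40% acetonitrile.

Her mass calculation must change too. Subtracting only water predicts an ester that is scarcely detectable. Subtracting carbon dioxide as well gives protonated ions at 369.1544 for one glucose unit and 531.2072 for two. Credible peaks precede citrinin, fragment to 207.102, exceed twice the starch blank, and are missing from citrinin heated alone. Without NMR, these identities remain tentative.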